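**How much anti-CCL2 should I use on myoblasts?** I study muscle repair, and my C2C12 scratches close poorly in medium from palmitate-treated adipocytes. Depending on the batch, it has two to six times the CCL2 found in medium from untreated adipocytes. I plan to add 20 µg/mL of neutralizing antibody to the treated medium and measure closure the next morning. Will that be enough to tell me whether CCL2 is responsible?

**Best answer:** It could be too much. If myoblasts use ordinary levels of CCL2 to migrate, eliminating it may leave them as slow as the excess did, and you would wrongly rule it out.

Aim for the untreated level. The fraction to neutralize is roughly 1 − control/treated, or one half to five sixths for your batches. That is an untested guide for ranking them, and the dose has to come from the scratch assay itself.

Try 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, shifting the range for your antibody's potency. Above all, put every dose into control medium too. Include matched isotypes in both media and a serum control.

From percentage closure, compute (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Take the lowest dose that approaches one without slowing controls. Confirm it and its neighbors on fresh batches, retitrating when CCL2 differs.

The idea rests on limited trophoblast evidence. If full blockade leaves your control myoblasts unaffected, a saturating dose is fine.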